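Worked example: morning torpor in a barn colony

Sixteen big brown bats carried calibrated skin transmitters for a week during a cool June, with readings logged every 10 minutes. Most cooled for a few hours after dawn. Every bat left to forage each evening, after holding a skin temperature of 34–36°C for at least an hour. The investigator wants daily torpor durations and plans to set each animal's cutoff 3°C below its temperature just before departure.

A departure reading misleads when bats stay cold for days or leave with their skin still cool. The cutoff then sinks and hides torpor, and a better anchor is each bat's 80th percentile, checked to lie among warm readings. These bats, however, held 34–36°C before every flight, so their departure readings do represent warm animals.

Proceed as planned. Subtract 3°C from each bat's pre-emergence temperature, score runs of two or more readings below that cutoff, and total the minutes daily. Report the margin, since it is a convention.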